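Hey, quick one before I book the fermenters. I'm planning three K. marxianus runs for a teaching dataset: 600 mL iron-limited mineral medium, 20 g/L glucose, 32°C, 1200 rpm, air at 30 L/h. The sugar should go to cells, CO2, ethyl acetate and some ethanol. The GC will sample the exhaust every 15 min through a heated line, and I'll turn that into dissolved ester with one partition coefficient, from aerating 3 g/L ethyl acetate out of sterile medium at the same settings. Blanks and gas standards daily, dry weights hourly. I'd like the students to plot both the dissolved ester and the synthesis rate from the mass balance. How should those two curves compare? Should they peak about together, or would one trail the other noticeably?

The dissolved ester should trail noticeably. Expect the synthesis rate to peak first, with the concentration reaching a broader maximum roughly an hour or two later, or sooner if production stops abruptly when the glucose runs out.

The delay comes from how slowly the air removes the ester. You are passing 30 L/h through 0.6 L, or 50 liquid volumes per hour, and the gas-to-liquid concentration ratio for ethyl acetate at 32°C is roughly 0.01. That gives a stripping constant, k, of about 0.5 per hour, or a half-life near 1.4 hours. Your sterile run will supply the actual value.

Neglecting the small headspace holdup, the net synthesis rate per litre is r = dC/dt + kC, where C is the dissolved concentration. The ester keeps accumulating as long as synthesis exceeds stripping, even after synthesis has begun to fall. It peaks when the two are equal, then tails away over several hours.

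Since your calibration medium contains no ethanol, I did wonder whether ethanol in the culture could hold extra ester in solution and make you underestimate C. But even complete fermentation of 20 g/L glucose gives only about 10 g/L, around 0.4 mole percent, and with carbon going to cells, CO2 and ester you will probably have a few grams per litre. An appreciable co-solvent effect needs tens of grams per litre or more. Yours should shift the coefficient by a few percent at most, which would barely move either peak, so one coefficient is fine.

Go ahead and book the fermenters. Sampling every 15 minutes should resolve the lag, and light smoothing will help before the students take the derivative. Have them plot the stripping rate too, because it crosses the falling synthesis curve just when the dissolved ester peaks.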